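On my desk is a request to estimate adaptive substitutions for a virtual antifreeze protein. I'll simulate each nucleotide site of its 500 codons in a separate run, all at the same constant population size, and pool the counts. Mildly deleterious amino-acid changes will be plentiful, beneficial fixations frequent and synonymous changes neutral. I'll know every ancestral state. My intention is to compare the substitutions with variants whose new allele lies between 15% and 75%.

Do I need variants above 75%? They reduce overestimation in simulations of fully linked genes, where sweeps haul numerous mildly deleterious mutations to fixation and the usual window calls them adaptive. But my sites evolve in separate runs. Nothing can ride along with a beneficial mutation, and pooling counts afterward creates no linkage.

I'll count amino-acid and synonymous substitutions, kA and kS, and the corresponding variants at 15–75%, PA and PS. Then I'll report the ordinary McDonald–Kreitman estimate, kA − kS × PA/(PS + 1), just as intended.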